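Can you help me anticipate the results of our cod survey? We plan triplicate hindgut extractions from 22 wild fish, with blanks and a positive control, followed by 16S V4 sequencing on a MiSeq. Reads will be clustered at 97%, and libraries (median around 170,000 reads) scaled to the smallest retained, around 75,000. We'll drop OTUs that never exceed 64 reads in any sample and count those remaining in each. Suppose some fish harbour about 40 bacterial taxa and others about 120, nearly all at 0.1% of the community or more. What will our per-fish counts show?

Picture a bacterium making up 0.1% of one hindgut. Once frozen or preserved it stops dividing, and it needn't survive, because only its DNA is counted. After lysis and amplification, it should contribute roughly 170 reads to a median library and 75 after scaling. Could it be noticed only in deeper libraries, making richness track depth? That would matter if it expected just a read or two, but at 75 it is essentially never missed, and your libraries are brought to a common size anyway.

Next it meets your filter. With sampling noise of about nine reads, it might fall to 64 or fewer in up to roughly one library in ten. However, it need only pass once, among three extractions or in any other fish, to be retained everywhere. It could still drop out if it amplifies poorly, or merge with a close relative at 97%, but those losses should trim counts without erasing a threefold contrast.

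You should see roughly 40 OTUs in the simpler communities and roughly 120, perhaps somewhat fewer, in the richer ones. Triplicates should agree closely, and the separation will reflect the fish, with little relation to original read depth.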